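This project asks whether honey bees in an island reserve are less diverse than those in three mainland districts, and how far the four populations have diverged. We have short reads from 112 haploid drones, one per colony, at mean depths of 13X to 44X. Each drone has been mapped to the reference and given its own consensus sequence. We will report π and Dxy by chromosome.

**Rationale.** Shallow genomes tend to look too similar to the reference and each other. We will control this by selecting drones. Requiring calls in nearly all drones could conceal the bias by discarding most variation, because variable sites fail most often.

**Distances.** After masking low-quality, heterozygous and indel-adjacent calls in each drone, we will divide each pair's differences by all sites called in both, including invariant sites.

**Inclusion.** We will plot depth against distance to the reference and to a fixed panel about equally related to all four populations. The cutoff will be where the curves flatten. Drones above it will supply π (the mean within populations) and Dxy (the mean between them), with missing calls tolerated.

**Fallback.** Any population with fewer than two qualifying drones will have its π divided by that of similar-depth drones from the best-sampled district, over identical regions.

**Checks.** Support for this approach comes from another species, so we will replot the retained drones and correct any depth effect rivaling the population differences. We will relax any completeness filter that lowers per-site π.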